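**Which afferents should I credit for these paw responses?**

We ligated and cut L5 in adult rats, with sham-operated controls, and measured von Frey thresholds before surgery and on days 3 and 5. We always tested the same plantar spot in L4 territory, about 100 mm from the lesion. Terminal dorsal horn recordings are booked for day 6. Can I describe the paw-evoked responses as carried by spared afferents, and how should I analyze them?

Most people would compare the ligated rats with the shams and assign the paw input to spared afferents. That is the right approach here.

The attribution becomes uncertain at longer survival times. Rat L5 axons can grow around even a tight ligature, often as a translucent strand that escapes notice. They can conduct from the sciatic nerve by two weeks and reach the paw by three to four. At that stage, you would have to test or interrupt the route before crediting spared fibers alone.

Your last measurement is on day 6. At an upper growth rate of 4 mm/day, axons could have advanced only 24 mm of the 100 mm to your test site. They would need about 25 days to arrive, and even the three weeks at which tracers can show a connection is far beyond your schedule.

Go ahead as follows.

1. Calculate thresholds by the same rule for every session, and express each rat's values relative to its own baseline.
2. Compare ligated and sham groups with an analysis that accounts for repeated measurements in each rat.
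3. On day 6, stimulate the same plantar spot with the same set of forces in both groups, ideally without knowing which surgery each rat received.
4. Measure background firing separately from evoked firing, and account for neurons being grouped within animals.
5. Report the test days and the distance, and state that spared afferents carried the signal from the paw. You do not need tracing, root recordings or a second cut to support that statement.

Keep the claim about the route of the evoked signal. Injured L5 neurons remain connected to the spinal cord, and their spontaneous firing may influence its excitability, even though they cannot yet detect anything you do to the paw.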